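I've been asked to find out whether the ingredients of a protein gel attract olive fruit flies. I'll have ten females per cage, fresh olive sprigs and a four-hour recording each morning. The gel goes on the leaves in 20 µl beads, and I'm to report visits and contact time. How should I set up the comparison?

Applying this treatment also puts a lasting object on a bare surface. Whatever comes along with a treatment can have effects of its own, and if the control lacks it, the active ingredient takes the credit. I remember that plant stem pieces shaken in medium with solvent can double their chromosomes without any doubling drug, possibly from stress.

My equivalent of the shaking is the moist bead. Against water, it could make a worthless recipe look attractive. Drosophila suzukii lingers far longer at plain agar than at water, though for olive flies that's only a suspicion.

So I'll pair the gel directly with 20 µl of agar made with water alone, trying 1–2% and checking that it stays raised for four hours. I'll randomise sides and supply drinking water separately. Other cages will get agar against water, which should show how much interest a bead earns by itself.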